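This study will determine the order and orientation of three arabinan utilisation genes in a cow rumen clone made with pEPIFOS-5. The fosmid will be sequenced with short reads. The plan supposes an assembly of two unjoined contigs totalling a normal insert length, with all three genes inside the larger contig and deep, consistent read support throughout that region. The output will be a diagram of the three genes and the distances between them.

Gene order will be taken directly from the short-read assembly. Two unjoinable contigs from this type of library can represent separate inserts on one circle, divided by two full vector copies, so a claim spanning both would require a long-read assembly with vector retained. Here, all three genes lie within one well-supported contig, and a second insert would not alter their order or spacing. No further sequencing is needed for this question. We will predict gene boundaries, record strands and intergenic distances, and draw the diagram from the larger contig.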